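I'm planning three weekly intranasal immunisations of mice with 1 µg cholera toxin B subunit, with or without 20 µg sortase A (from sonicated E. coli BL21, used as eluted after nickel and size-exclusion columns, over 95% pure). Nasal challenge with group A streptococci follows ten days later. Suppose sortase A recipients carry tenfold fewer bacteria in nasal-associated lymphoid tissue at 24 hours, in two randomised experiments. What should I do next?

The first thing I'd weigh is endotoxin, because protein purity says nothing about LPS and your control mice receive none of the sortase preparation. Nickel columns carry some through, although size exclusion should separate most large LPS aggregates from a protein of roughly 20 to 25 kDa. At a rough residual level of 100 to 10,000 endotoxin units per mg, each 20 µg dose would contain 2 to 200 units, or about 0.2 to 20 ng of LPS. Strong nonspecific airway protection generally takes something nearer microgram doses, so your preparation would have to be unusually dirty.

Timing also works against that explanation. Neutrophil recruitment after a small LPS dose peaks within about a day and subsides over a few more, whereas you challenge after ten. Longer-lived innate priming exists, but is unlikely to give tenfold protection at these doses. Trace LPS could add to the adjuvant effect of the B subunit, but the resulting immunity would still be directed at sortase A.

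You might also wonder whether 24 hours is too soon for adaptive protection. However, challenge falls 24 days after priming, when boosted local T cells should be present and able to recruit neutrophils within hours. Sortase A sits at the membrane beneath the cell wall, with limited antibody access, which makes IL-17-producing CD4 cells the likelier effectors.

I would read the result as sortase A immunisation reducing early colonisation, and move on to mechanism. Measure sortase-specific IL-17 recall responses in nasal lymphoid tissue alongside IgA and IgG, then test whether CD4 depletion or IL-17A neutralisation just before challenge removes protection. Assay the batch for endotoxin as routine characterisation, repeating with cleaned protein and an LPS-matched control if it approaches hundreds of nanograms per dose. Then test durability at four to six weeks and protection against other M types.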